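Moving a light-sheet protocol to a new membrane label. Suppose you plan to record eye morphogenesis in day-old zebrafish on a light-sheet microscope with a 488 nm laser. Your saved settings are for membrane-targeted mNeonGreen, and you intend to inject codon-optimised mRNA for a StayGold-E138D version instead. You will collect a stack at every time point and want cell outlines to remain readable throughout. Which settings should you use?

Faint but steady recordings arise when a dimmer, more stable protein inherits a brighter protein's settings. By confocal, membrane-targeted E138D in day-old embryos gives about half the signal of mNeonGreen. mBaoJin is also dimmer, while mStayGold roughly matches it. All three bleach more slowly at equal power, so reducing the laser to protect them only sacrifices more signal.

Doubling the power works for E138D on a confocal, but check the factor on your light sheet.

1. Co-inject each green construct, with matching tag and codon optimisation, alongside membrane-targeted mScarlet3 mRNA at the one-cell stage. Use 40 pg of each.
2. Image at identical settings and subtract each channel's laser-off background.
3. Divide mean green by mean red, average within each embryo, and express the result relative to mNeonGreen.
4. Try your saved power divided by that relative brightness, and confirm that the signal returns.
5. Compare bleaching at matched starting signal and inspect the embryos, because extra light is not known to be harmless.

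If you can change construct, use mStayGold, keeping your saved power if its ratio matches. Otherwise, run E138D at the power you have verified.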